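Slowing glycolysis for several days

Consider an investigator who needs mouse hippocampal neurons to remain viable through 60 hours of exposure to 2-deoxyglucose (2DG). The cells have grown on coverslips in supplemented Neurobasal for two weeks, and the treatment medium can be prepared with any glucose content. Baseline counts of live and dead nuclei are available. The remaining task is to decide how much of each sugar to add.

Absolute concentrations matter as well as proportions. With glucose and 2DG held at 1:2, dilute mixtures are more toxic, while 10/20 mM can leave survival unchanged. A glucose level that is sufficient alone may therefore be insufficient during treatment. The proposed, unproven reason is that uptake falls below a necessary minimum as transporters become less saturated.

First, test 10, 5, 2 and 1 mM glucose alone for the full 60 hours. Next, pair these with 20, 10, 4 and 2 mM 2DG, respectively, using equimolar mannitol in place of 2DG for controls. Express death as propidium iodide-positive nuclei divided by Hoechst-positive nuclei, and compare across independent preparations. Select a mixture without excess death and confirm it in a time course lasting beyond 60 hours. Where cells die, try additional glucose. Finally, verify inhibition in the selected mixture, for example by a reduced NADH/NAD+ ratio at about two hours.

The trend's direction is better supported than any threshold. Retitrate after changing density, volume, glial content or alternative fuels.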